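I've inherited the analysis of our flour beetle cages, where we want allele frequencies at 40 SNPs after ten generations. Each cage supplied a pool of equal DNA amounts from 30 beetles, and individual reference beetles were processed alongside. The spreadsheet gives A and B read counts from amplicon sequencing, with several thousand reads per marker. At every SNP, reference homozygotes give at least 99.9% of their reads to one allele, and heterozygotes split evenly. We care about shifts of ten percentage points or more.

My first question is whether a plain proportion means what it appears to mean. It can mislead with mass spectrometry peaks, where an allele that isn't there often receives some area and draws homozygotes toward the centre. In that setting I would subtract each area's uncertainty and anchor the pools to all three genotype means.

Here I have counted reads, and the reference homozygotes are within a tenth of a percentage point of the ends of the scale. There is no baseline area to remove, and the few stray reads are negligible beside the shifts we care about. With heterozygotes at one half, calibration would hand back practically the same numbers.

I'll therefore use B reads/(A reads + B reads) for each SNP in each pool, after the usual depth and quality filters. When I compare cages, my intervals need to reflect that each pool contains only 60 copies of an autosomal locus, however deeply it was sequenced. I'll also allow for some variation from pooling and amplification.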